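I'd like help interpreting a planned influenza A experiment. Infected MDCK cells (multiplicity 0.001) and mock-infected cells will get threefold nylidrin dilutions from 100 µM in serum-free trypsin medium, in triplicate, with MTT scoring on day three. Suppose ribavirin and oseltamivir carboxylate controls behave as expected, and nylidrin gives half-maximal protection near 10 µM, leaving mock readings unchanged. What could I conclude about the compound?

The MTT protection assay was built for viruses that kill their host cells, and it relies on dye reduction tracking the number of survivors. Influenza in MDCK cells with trypsin fits well. At multiplicity 0.001, very few cells are infected initially, so destruction of the monolayer by day three requires repeated rounds of replication.

The assay also assumes that the compound does not raise the signal by itself. Nylidrin is an adrenergic agonist and could conceivably alter metabolism, but mimicking half-maximal protection in a largely destroyed monolayer would require a severalfold increase in signal per survivor, or substantial direct dye reduction. Either should show in the treated mock wells, which are unchanged.

A subtler possibility is that nylidrin keeps infected cells alive while virus grows normally. Mock wells cannot exclude this, but it would require heavily infected cells to withstand both host shutoff and virus-induced death for days. Slowing the spread from a tiny inoculum is a much easier way to preserve the monolayer. Inhibition of the added trypsin would also slow spread, but nylidrin lacks the amidine or guanidine group typical of potent small trypsin inhibitors, making that unlikely at 10 µM.

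The result would support the conclusion that nylidrin has anti-influenza activity against this strain in MDCK cells, most likely by reducing replication or spread. Its protective EC50 would be about 10 µM, its CC50 above 100 µM and its selectivity index greater than about 10. A virus yield measurement would directly confirm and quantify the inhibition, while the target and any usefulness in animals would remain open.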